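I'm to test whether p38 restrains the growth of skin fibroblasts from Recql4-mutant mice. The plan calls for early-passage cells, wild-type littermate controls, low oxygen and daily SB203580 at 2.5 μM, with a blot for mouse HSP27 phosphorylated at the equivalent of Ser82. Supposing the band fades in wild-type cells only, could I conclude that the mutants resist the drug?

I'd be inferring a kinase's state from its substrate's substrate, across two genotypes. A site that several enzymes can modify needn't depend on the same one in both, so its persistence doesn't identify which is active. I could end up calling inhibited mutants resistant, and overdosing them.

Human Rothmund–Thomson fibroblasts can give just this picture: SB203580 blocks p38, yet phospho-HSP27 falls only in normal cells. That is unexplained and isn't firmly tied to RECQL4 loss, so in mice I can merely suspect it.

To decide, I need the direct substrate, MK2. I'll blot total MK2 from cycling vehicle and drug cultures of both genotypes, using phosphatase to distinguish the slower, activated band from an isoform. No shifted band in vehicle means no verdict. If the shift survives treatment, I'll check the drug and dosing. If it vanishes and the lower band remains, I'll record p38 as inhibited and stay at 2.5 μM.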